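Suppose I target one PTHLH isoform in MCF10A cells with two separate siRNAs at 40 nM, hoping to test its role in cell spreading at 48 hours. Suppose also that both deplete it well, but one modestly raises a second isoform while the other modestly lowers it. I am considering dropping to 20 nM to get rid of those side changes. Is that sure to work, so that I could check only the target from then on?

Checking only the target is common practice, but it would hide the very changes you hope to remove, leaving you liable to misstate the ratio and attribute spreading to the wrong transcript.

No, halving the dose is not sure to work. Sibling isoforms can shift in MCF10A cells at 20 nM as well as 40 nM. Opposite responses to two siRNAs make off-target effects worth suspecting, so a lower dose is a sensible first attempt, but the cause remains unproven.

Try it while measuring every expressed PTHLH isoform and a shared region for each siRNA. Score spreading at that same dose and time. Include non-targeting and mock controls, and use three independent transfections with three technical replicates apiece. Seed-matched controls and additional siRNAs are also worth trying. Four siRNAs is a workable number, without being a guarantee.

If the target still falls and its siblings now sit within control variation, call the mRNA knockdown selective at that dose. If the shifts persist, report the skewed ratio and keep them among the possible causes of altered spreading.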